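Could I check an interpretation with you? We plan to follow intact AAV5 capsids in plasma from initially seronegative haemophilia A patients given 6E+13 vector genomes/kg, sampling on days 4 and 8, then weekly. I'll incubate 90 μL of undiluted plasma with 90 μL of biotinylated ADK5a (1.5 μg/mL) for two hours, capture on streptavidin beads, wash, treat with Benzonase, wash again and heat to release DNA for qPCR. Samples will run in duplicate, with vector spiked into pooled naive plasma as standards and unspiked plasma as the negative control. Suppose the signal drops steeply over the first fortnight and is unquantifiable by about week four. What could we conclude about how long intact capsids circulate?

Let's draw what has to happen for a capsid to be counted: ADK5a must reach its surface and hold it on a bead. Capsid immunocapture is built around purified vector, and our standards use naive plasma. In both, the epitopes are exposed. Our patients start that way, but this dose should induce anti-AAV5 IgM and then abundant IgG within one to two weeks, just as our signal falls.

Could those antibodies compete enough to matter? We have only 0.75 μg/mL ADK5a after mixing, against half-strength plasma whose specific antibodies could plausibly reach tens of μg/mL or more and have already coated the capsids. An intact, coated particle could be washed away and scored as absent. Our standards and negative control would still look perfect. Antibodies also accelerate real clearance, so both processes probably contribute, and this curve cannot separate them.

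We can conclude only that ADK5a-capturable capsids become unquantifiable by about week four. Intact capsids may circulate longer, so we should not derive a half-life or clearance time. We should spike known vector into each patient's baseline and later plasma, preincubate, and compare recovery. Alongside that, we should measure Benzonase-resistant genomes without capture, releasing them by protease digestion after stopping the nuclease. Collapsing spike recovery would demonstrate masking, and persisting protected genomes would support continued circulation.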